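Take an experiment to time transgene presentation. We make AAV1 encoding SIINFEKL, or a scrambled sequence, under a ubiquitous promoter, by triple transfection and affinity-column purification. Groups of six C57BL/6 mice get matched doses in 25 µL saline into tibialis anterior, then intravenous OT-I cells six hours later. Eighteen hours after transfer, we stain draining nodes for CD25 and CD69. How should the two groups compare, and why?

I'll follow the vector first. Within hours, some enters muscle and some drains to the nodes. It must uncoat and become double-stranded before making peptide, so expression at 24 hours will be far below its peak. Could that be too early? OT-I cells respond to very few peptide-MHC complexes, and this epitope needs little processing, so a few transduced presenting cells could suffice.

As an OT-I cell, I reach a node within hours of transfer and start scanning. On meeting antigen, I raise CD69 within a few hours and CD25 somewhat later. At harvest I am still there, undivided and displaying those markers.

I also wonder whether the peptide I meet came with the inoculum, since the ubiquitous promoter works in producer cells. However, a free octamer is rapidly degraded and should mostly wash through the affinity column. Carryover is the less likely source, although a precise claim about expression onset would merit testing the preparation for preformed peptide.

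I expect more CD69-positive and CD25-positive OT-I cells in the SIINFEKL group's draining nodes, with CD69 leading and the magnitude depending on dose. Scrambled controls should remain near baseline, perhaps with slight interferon-driven CD69. That difference would show antigen-specific presentation within 24 hours of injection.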